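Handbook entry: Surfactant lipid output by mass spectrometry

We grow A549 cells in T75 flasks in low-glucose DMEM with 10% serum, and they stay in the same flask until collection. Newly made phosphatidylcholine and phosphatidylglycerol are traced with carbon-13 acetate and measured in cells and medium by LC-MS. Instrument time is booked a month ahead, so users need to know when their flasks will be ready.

1. Plate 3,000 cells per square centimetre, because heavier seeding probably hastens decline.
2. Label without serum from day 5 and collect on day 7, when secretion per unit protein is near its maximum.
3. For phosphatidylglycerol, consider labelling over days 2–4, because synthesis dwindles to almost nothing by day 25.
4. Never postpone collection for arrested growth, lipid stores or returning surfactant protein A. These resemble maturation but accompany failing metabolism and cell death.
5. Compare days 4, 7 and 10 in new setups, since the exact peak is uncertain.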